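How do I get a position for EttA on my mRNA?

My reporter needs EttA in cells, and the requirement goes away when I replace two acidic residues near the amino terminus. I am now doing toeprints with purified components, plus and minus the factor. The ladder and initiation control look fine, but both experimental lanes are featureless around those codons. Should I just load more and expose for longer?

Toeprint bands arise when reverse transcriptase runs into a ribosome still sitting on the message. Early acidic residues can destabilise ribosomes, so yours may be gone before the enzyme arrives, in which case longer exposure will do little.

Try catching them with EttA-EQ2, which has both catalytic Walker B glutamates changed to glutamine. It enters an empty E site and stays because it cannot hydrolyse ATP. Repress it until induction when making it, as it stops growth.

Run buffer, active EttA and EQ2 on both your native template and an asparagine/glutamine replacement, starting at 5 µM protein. Keep your controls and include ribosome-free lanes. Expect a start-codon band with EQ2, and titrate down if that is all you get.

You want an internal EQ2 band that vanishes on the replacement template with EQ2. If buffer lacks it, that suggests a captured unstable complex, even if active EttA gives a faint band too. Count back 15–16 nucleotides for the P site. The evidence behind this is limited, so confirm with single reporter mutations. Proving drop-off needs something like a released peptidyl-tRNA assay.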